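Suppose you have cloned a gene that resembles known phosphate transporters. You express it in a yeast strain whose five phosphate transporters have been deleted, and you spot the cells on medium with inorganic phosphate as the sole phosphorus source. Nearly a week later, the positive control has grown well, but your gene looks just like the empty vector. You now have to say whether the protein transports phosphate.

That plate asked your protein to supply all the cell's phosphorus, which a weak transporter may never manage. So sustain the cells with 1 mM glycerol-3-phosphate, an organic source. Pregrow them with it, wash them, starve them of phosphorus for four hours, and spot matched phosphate series with and without it, including zero phosphate. The supplement feeds the empty vector too, so look for an advantage over that control that depends on phosphate. This has been tried on few proteins, and proof requires radiolabeled uptake, but run both series before saying "inactive."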